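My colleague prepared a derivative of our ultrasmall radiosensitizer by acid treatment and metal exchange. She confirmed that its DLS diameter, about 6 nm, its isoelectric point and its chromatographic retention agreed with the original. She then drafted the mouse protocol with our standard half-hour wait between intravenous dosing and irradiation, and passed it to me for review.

Keeping the standard wait after routine characterization is common practice, but particles that pass those tests can clear very differently. Near the renal filtration limit, an extra nanometer or two, easily missed by DLS, might leave healthy tissue sensitized during irradiation. I recommend sizing both materials by Taylor dispersion. That mechanism is tentative, so either way she should track their metals at treatment dose, from half an hour through 1, 4 and 24 hours to day 7. She should irradiate when blood and adjacent tissue have emptied and tumor retention is still strong.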